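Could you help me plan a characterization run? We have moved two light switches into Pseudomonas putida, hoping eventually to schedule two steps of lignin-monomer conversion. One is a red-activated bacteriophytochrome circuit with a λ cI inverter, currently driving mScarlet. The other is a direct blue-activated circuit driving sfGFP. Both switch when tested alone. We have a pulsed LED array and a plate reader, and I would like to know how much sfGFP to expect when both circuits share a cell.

Plan around the protein you cannot see. Budgeting for reporter burden alone predicts the most sfGFP when mScarlet is off. Yet that is when the inverter makes the most cI, which can lower a neighboring circuit without any designed target there. Support for this comes from a single E. coli strain, so both direction and size need checking in your host.

1. Write out the expected regulator levels for all four lamp combinations. Here cI is high in darkness and blue alone, and low whenever red is on. Provisionally expect less sfGFP under blue alone than under both colors.

2. Confirm that the blue circuit contains no cI. Two cI inverters would share one pool, and either output would need both lamps.

3. Read both reporters in replicate cultures over a red-by-blue intensity grid that includes zeros. Average intensity is peak intensity times the fraction of time on. Include dim red, because these sensors can be half activated at 1–2 µW/cm². Watch mScarlet for activation by strong blue.

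4. Define P as background-corrected sfGFP per OD. At a fixed blue level that gives clear expression, calculate R = P(red on) / P(red off). Values above one suggest repressor-associated suppression, and values below one suggest burden. A value near one could hide both.

5. Repeat with the red sensor driving mScarlet directly. This is the key control, because loss of the red dependence implicates the inverter. The light response will reverse, and maximal output may fall roughly sevenfold, so the load is not matched.

6. To go further, keep the inverter and delete mScarlet. Suppression should remain while reporter burden vanishes. A cI variant unable to bind DNA would test whether binding is needed. Both checks are reasoned proposals that have yet to be demonstrated.

Recheck once the enzymes replace the reporters, because a costly output may let burden dominate.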